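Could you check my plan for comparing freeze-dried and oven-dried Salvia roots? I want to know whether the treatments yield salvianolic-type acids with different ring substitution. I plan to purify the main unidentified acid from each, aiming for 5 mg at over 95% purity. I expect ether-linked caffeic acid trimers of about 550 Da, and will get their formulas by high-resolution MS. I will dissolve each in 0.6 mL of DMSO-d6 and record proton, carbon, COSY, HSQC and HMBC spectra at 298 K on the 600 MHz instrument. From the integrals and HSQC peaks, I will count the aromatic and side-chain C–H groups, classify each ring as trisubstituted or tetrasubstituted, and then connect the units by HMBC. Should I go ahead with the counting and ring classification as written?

The counting works only if every C–H group gives a visible, correctly assigned signal. This matters because a trisubstituted ring with one signal missing can pass for a tetrasubstituted one, creating the very difference being sought.

Sensitivity should be adequate: 5 mg divided by 550 g/mol is about 9 micromoles, which in 0.6 mL gives 15 mM. Impurities below 5% should not mimic whole protons. Phenolic hydroxyls can appear in DMSO, but HSQC distinguishes them from C–H groups and resolves much of the aromatic overlap. An ether-bearing side chain may give a vinyl singlet among the aromatic signals, but its HMBC correlation to a carboxyl carbon should identify it.

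Signal loss through broadening is harder to dismiss. A crowded, ether-linked trimer may interconvert between conformers or associate through its acid and phenolic groups. In viscous DMSO at 298 K, exchange could occur at a rate comparable to the frequency separation between states, flattening some resonances and erasing their cross-peaks. Higher field can worsen this, and more sample can promote association. Agreement between integrals and HSQC would not be independent confirmation, since both could miss the same broad signal, as could HMBC. The molecular formula would expose a shortfall, but missing hydrogens could easily be attributed to unseen exchangeable protons.

The plan should therefore go ahead with one check before counting. Record proton and HSQC spectra of each sample at 298 K and again at about 330 K, keeping the heating brief and confirming on cooling that the original proton spectrum returns, since these acids can degrade. If signals sharpen or appear, acquire the full set under conditions that reveal them. Then call a ring tetrasubstituted only on positive evidence, meaning two protons with a consistent coupling pattern and four assigned substituted carbons.

Most rings are expected to retain the three-proton pattern of caffeic acid. Confidence in that is fairly high, whereas broadening in these particular compounds is only a plausible risk.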